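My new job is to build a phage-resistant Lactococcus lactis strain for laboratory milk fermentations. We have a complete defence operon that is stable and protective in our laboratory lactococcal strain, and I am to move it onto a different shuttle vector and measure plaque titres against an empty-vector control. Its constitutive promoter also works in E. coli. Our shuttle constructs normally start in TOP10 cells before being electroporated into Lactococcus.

That promoter means TOP10 could express the whole system, and I have no evidence that it tolerates it. If it does not, I may recover only defective operons and conclude that the new vector gives poor protection. So I will desalt the assembly and electroporate it directly into our proven lactococcal host, accepting a much lower colony yield. Several clones will get full plasmid sequencing before any titrations. I am extrapolating from limited experience with BREX in E. coli, so I can also send some reaction into TOP10 and compare the fractions of intact clones.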